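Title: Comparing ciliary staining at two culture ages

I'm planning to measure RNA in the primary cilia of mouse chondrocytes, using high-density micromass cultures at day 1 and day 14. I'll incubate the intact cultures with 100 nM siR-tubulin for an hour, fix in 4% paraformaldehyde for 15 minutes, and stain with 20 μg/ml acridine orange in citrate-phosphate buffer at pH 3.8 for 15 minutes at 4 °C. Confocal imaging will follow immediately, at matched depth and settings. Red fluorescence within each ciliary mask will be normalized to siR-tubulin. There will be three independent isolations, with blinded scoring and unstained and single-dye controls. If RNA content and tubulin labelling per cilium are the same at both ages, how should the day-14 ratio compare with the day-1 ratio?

The detail that stands out is that you are applying a cationic, metachromatic dye to cultures that build cartilage matrix. Acridine orange fluoresces red when its molecules stack along a polyanion. RNA does this, but so do the sulfated glycosaminoglycans on aggrecan. Their sulfate groups remain charged at pH 3.8, which is also why Alcian blue stains micromasses under acidic conditions.

That might be tolerable if the matrix were the same at both ages or could be separated from the cilia in the image. Neither holds here. A day-1 micromass has little matrix, whereas by day 14 the cells are embedded in abundant proteoglycan. A cilium is only about 0.2 µm wide, at or below confocal lateral resolution and well below the optical section thickness. Any mask around a projecting cilium will include the matrix touching it, and the small amount of RNA a cilium could hold is easily swamped.

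**The day-14 ratio will most likely be higher, possibly much higher, even though ciliary RNA is unchanged.** Matrix adds to the red signal while the tubulin denominator stays constant. The size of the increase is hard to predict, since dense matrix can also soak up dye and limit its penetration.

Your controls would not expose this. Unstained and single-dye samples measure autofluorescence and bleed-through, while matrix staining is real acridine orange fluorescence in the correct channel.

To check, treat fixed, permeabilized cultures of both ages with RNase, with chondroitinase ABC, or with buffer alone, and measure cilium-free regions beside each mask. I would expect the day-14 excess to survive RNase and fall after chondroitinase. For the RNA comparison itself, switch to poly(A) or transcript-specific FISH with a ciliary marker such as Arl13b and an RNase control, because the acridine orange ratio will largely track matrix accumulation.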